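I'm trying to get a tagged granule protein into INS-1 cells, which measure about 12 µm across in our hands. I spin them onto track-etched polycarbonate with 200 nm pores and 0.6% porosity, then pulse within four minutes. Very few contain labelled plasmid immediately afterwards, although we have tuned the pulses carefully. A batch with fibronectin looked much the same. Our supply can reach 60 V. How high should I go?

Delivery through a pore depends on close contact with the cell above it, and a spin alone does not ensure that contact. In four minutes, INS-1 cells probably cannot seal well on bare, PVP-coated or fibronectin-coated polycarbonate. Extra voltage risks damage without closing the gap, so change to an alumina surface first.

1. Deposit roughly 12 nm of alumina on your membranes by atomic layer deposition at 90 °C. The pores will lose twice that thickness and end up near 176 nm, although narrowing is not the source of the benefit.
2. Keep your pore specification. Porosity fraction × (cell diameter / pore diameter)² gives 0.006 × (12 / 0.2)², or about 22 pores under each cell, which is ample.
3. Prepare alumina, bare and fibronectin membranes together. Spin about 2,700 cells/mm² onto each for one minute at 200g.
4. Set each on labelled plasmid at 0.2 mg/ml in water and pulse at four minutes. Use your tuned settings throughout, or start from two 40-second trains at 28 V, 200 µs and 40 Hz across a 0.5 mm electrode gap.
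5. Measure uptake at once. Expect a large gain on alumina.
6. Image spare membranes for five hours. Individual spreading suggests good adhesion, whereas clumps point to a poor surface.
7. Replate a counted sample and score expression and total cells at 48 hours, beside untreated and pulse-only controls. Strong delivery can make cells detach, which viability staining overlooks. If that happens, try a lower plasmid concentration.
8. If you need still more uptake, use alumina nanostraws with the floor between them coated too.

The sealing account comes from slower imaging, and the evidence against fibronectin is thin, which is why it stays in your pilot. Fibronectin can work when cells are cultured on it for hours.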